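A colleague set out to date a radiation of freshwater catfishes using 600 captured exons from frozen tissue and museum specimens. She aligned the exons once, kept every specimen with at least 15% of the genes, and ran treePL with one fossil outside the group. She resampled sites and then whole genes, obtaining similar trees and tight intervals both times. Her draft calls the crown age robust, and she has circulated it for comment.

Review: The claim of robustness is premature, because both resampling schemes draw on the same processed sequences. Misaligned outgroups or fragmentary museum samples could distort the crown's depth relative to the fossil node in every replicate, leaving relationships intact. That uncertainty can dwarf the reported interval.

Please add a codon-aware alignment of the same data, and filter both alignments at 50% and 80% completeness as well as 15%. Retain the specimens defining the crown and calibrated split. For all six datasets, recalculate branch lengths, cross-validate smoothing and date the bootstraps with an identical fossil constraint.

If intervals are disjoint, examine depth ratios, outgroup alignments and long tips. Change steps singly and repeat on shared specimens to separate processing from sampling. Then vary the calibration and clock model for the two extremes and the best-quality dataset.

The abstract should give the sensitivity range, with individual intervals in a table. Evidence for large shifts is limited and may not carry over to fishes, so these runs must settle whether "robust" stays.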